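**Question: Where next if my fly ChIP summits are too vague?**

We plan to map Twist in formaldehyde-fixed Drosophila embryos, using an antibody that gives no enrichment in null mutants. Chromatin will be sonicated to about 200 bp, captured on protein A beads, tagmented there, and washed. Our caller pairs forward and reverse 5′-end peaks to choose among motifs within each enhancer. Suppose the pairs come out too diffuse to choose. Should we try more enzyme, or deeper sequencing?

**Best answer**

Antibody specificity is the usual suspect, but your null control covers that.

Look instead at the order of operations: you select molecules for carrying something, cut them again, and then infer its position from their ends. An intact selected molecule must have one end on either side of the thing selected. A piece cut from it need not, so if such pieces get read, an end no longer tells you which way the target lies.

Your sonicated fragments straddle the Twist crosslink, and Tn5 makes the later cuts. With yeast factors, this puts both strands' 5′ ends on both sides of a site, probably because Tn5 holds the pieces together through washing. It also favours longer inserts. I would suspect the same in flies, where it could make you choose the wrong motif. Extra enzyme does little for the broad shoulders in yeast, and extra reads cannot unmix strands.

Try ligating adapters to the sonicated ends, since tagmentation can give worse resolution despite its extra cutting. Split one immunoprecipitate and tagment half. Elute the rest, reverse the crosslinks, purify, end-repair, A-tail and ligate with T4 DNA ligase. Around strong, isolated motifs, subtract background and calculate the fraction of ends that are forward on the left or reverse on the right. Complete mixing gives 0.5. If my suspicion holds, the ligated half should score closer to 1, and you should use that preparation for your enhancers.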